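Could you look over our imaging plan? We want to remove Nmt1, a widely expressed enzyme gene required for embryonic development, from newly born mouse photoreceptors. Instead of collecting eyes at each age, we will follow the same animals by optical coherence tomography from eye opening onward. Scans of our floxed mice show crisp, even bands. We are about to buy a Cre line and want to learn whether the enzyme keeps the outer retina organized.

Buy the 219-kb BAC-Crx-Cre line, confirming that exact construct with the supplier. The similarly named 12-kb promoter line also deletes in pigment epithelium and brain, where losing an essential gene can do its own damage. It can produce retinal whorls and early deaths, and your scanner cannot tell which tissue caused a distorted band. The BAC driver can preserve layering and growth while still revealing failed outer segment formation. Since this is established for very few genes, first section eyes from a tdTomato reporter cross and verify labeled photoreceptors beside unlabeled epithelium.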